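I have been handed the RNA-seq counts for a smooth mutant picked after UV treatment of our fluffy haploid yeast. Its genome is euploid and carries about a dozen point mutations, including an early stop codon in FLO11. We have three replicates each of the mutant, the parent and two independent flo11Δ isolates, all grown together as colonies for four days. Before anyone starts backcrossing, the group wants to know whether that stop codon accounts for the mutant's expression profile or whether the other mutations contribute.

My first thought is to compare the mutant with flo11Δ, so I should check what that comparison can tell me. It misleads when the deletion stands in for smoothness itself. Deleting FLO11 alters many genes, including its own upstream regulators, while a colony can lose its structure with little change in expression. To isolate the effect of shape, I would need a smooth strain that still expresses FLO11, such as cis3Δ.

But this mutant has an early stop in FLO11, and I am asked what that lesion explains. Every consequence of losing Flo11 belongs in the answer, whether or not it acts through shape. The deletion is the right control, and I need no new strains.

1. I will check library quality and confirm that replicates cluster. The two deletion isolates should agree, since a disagreement could mean that one acquired another mutation.
2. I will normalize all samples together. The strains are euploid, so no chromosome needs special handling.
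3. I will calculate log2 fold changes against the parent for the mutant and for each deletion isolate.
4. I will plot the mutant's values against the deletion's, leaving out FLO11 itself. If the stop codon explains the profile, the strongest responders should lie near the diagonal. I need to look at their magnitudes, because a correlation alone won't show whether the responses are equally large.
5. I will test the mutant directly against flo11Δ, controlling the false discovery rate, to find genes that depart from that line.

I will report matching changes as reproduced by loss of FLO11. Clear differences will point to the other mutations, or possibly to the truncated allele behaving unlike a full deletion. The backcross can then show whether those differences segregate with the stop codon.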